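Seeing little fluorescence from the amyloid dye thioflavin T, one might decide that an added amphipol polymer has stopped amyloid-beta from forming fibrils. Electron microscopy can nevertheless reveal plenty. The polymer possibly coats the grooves where the dye lodges. More generally, a molecule may be abundant while the site used to find it is unavailable.

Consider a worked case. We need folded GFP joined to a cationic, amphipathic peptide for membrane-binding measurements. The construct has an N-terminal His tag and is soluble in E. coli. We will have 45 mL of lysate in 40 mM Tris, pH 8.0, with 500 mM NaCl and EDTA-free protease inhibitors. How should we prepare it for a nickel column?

Nickel must reach the tag, just as dye must reach the groove, and solubility does not guarantee access. Such fusions often escape into the flow-through, possibly because aggregation or host proteins cover the tag. Prompt loading could therefore waste much of our product and leave an eluate rich in contaminants.

The amyloid researcher can change detection methods, whereas we need the binding itself to work. The useful treatment is known empirically, and could not be deduced from the analogy.

Before centrifuging, add 5 mL of 2% sarkosyl in lysis buffer, giving 0.2%. Mix gently for 15–18 hours at room temperature, since shorter or colder treatments are unvalidated. Centrifuge at 15,000 × g for 45 minutes at 4°C, filter, load and wash. Elute with a gradient into buffer containing 500 mM imidazole and 0.2% sarkosyl. Purity can double, with the protein remaining folded. Finally, dialyse thoroughly so that detergent does not disturb the membranes, and check fluorescence and aggregation before use.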